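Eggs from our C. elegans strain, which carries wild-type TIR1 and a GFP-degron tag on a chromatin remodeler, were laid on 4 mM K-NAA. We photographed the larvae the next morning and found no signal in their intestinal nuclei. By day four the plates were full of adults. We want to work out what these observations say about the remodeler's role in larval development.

Images arise from the cells you photograph, whereas growth depends on whichever cells need the protein. Those may differ, which could explain why IAA and K-NAA can both clear GFP while only one arrests larvae. Since neither is reliably stronger, growth itself must be tested on each.

Therefore, raise the strain and its TIR1-only parent separately on 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium. Repeatable arrest on either auxin, with healthy controls, shows a requirement. Accept a negative only when both give verified depletion and normal development.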